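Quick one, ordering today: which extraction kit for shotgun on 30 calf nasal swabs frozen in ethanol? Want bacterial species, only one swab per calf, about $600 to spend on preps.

I'd order the 50-prep Qiagen DNeasy PowerSoil Pro kit. It lyses tough bacteria well, covers your 30 swabs plus controls, and should come in around your budget, though check today's price and that you have a bead beater or vortex adapter. ZymoBIOMICS DNA Miniprep is a good, usually cheaper alternative if you also need to buy a mock community.

If you can get spare swabs for a pilot, consider HostZERO instead, since removing host DNA could give you far more bacterial reads. Ethanol doesn't rule it out, as it can work on ethanol-preserved milk. Recovery from swabs is less certain, and it may underrepresent nasal residents such as Moraxella, so don't commit your only swabs untested. Split ethanol-stored spares, process with and without depletion, and check that bacterial reads rise without key species dropping out.

For the PowerSoil preps:

- Recover material from both the swab and the liquid. Vortex, spin the ethanol at about 15,000 g for 10 minutes, remove it, and briefly air dry. Put both pellet and swab tip into the bead tube.
- Elute in 50 µL and measure by Qubit.
- Include three or four blanks, ideally unused swabs in the same ethanol, and a diluted mock community.
- Practice on a spare swab from another calf first, if you can get one.

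The catch is sequencing cost, because nasal swabs often give well over 90% host reads. Sequence four or five libraries shallowly and map them to cattle before committing. At 99% host, 30 million reads leaves at most 300,000 bacterial reads, enough for dominant species but thin for rare ones.

If that proves too expensive, use the same extracts for full-length 16S, which resolves many species despite the host background. Set aside 10 µL of each before sending anything to the core.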